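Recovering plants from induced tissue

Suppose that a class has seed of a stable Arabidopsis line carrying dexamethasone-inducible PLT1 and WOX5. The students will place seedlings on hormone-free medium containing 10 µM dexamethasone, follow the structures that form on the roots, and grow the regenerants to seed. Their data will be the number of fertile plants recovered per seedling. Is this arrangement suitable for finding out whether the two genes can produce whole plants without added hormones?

It is suitable. Arabidopsis seedlings with inducible PLT1 and WOX5 regenerate fertile plants from their roots on continuous 10 µM dexamethasone medium. A pulse of five to seven days also works, but the extra transfer is optional.

The species matters here. In stable tomato lines, the same medium covers explants with globular structures that stop short of the cotyledonary stage. Anyone who needs plants from those lines should supply dexamethasone locally in alginate beads, which give fewer embryos but let them mature. The cause of the tomato arrest is unsettled. The class need not resolve it, since continuous exposure is already known to yield plants from Arabidopsis roots.

Prepare several plates of hormone-free medium with 10 µM dexamethasone, and matching plates with solvent alone. Distribute seedlings of the same age between them, inspect the roots weekly, and keep track of which seedling gives each regenerant. Grow the regenerants on and record those that set seed. Run the exercise as planned, with the inducer mixed into the medium.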